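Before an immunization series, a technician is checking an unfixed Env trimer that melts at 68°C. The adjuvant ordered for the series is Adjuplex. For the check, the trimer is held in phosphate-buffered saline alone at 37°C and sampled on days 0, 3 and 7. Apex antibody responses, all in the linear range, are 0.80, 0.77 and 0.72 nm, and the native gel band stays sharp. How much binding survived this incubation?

In the linear range, response is proportional to the concentration of recognizable trimer: R = kC. Dividing by the starting response cancels k, so retention is 100 × R(t)/R(0).

Widely spaced samples become a problem when unfixed trimer sits in carbomer-lecithin at 37°C, where apex and CD4-binding-site signals can vanish together within three days. This tube contains only saline, so slow loss is expected and the schedule is adequate. Retention is 100 × 0.72/0.80 = 90% on day seven, consistent with the sharp band. That figure describes the trimer in buffer.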